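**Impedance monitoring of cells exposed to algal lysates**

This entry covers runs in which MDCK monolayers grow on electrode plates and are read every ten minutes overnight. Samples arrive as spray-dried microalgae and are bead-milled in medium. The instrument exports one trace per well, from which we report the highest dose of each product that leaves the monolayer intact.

Impedance falls when cells loosen or die, whatever the cause. Residues dried onto algae can contribute, and once dissolved they survive spinning and filtration.

1. **Wash before milling.** Gently suspend powder at 10% w/v in isotonic medium, pellet at the lowest effective speed, and repeat, saving both supernatants. Whole algae sediment while dissolved residues stay behind.
2. Restore the volume, mill at 4°C and confirm breakage microscopically. Clear at 200 × g for 10 minutes, since harder spins may remove lipophilic constituents.
3. Record washed and unwashed lysates overnight, in tenfold steps from 1% to 0.0001% starting powder. Do this for every product, because tolerance may rise slightly or by orders of magnitude.
4. Run the supernatants at equivalent doses to see whether toxicity was removable. Salts are only the suspected cause. Wash again if the second is toxic.
5. Compare protein and pigment across fractions, because a depleted lysate also looks gentler.
6. Work at half the washed limit and confirm viability independently. Report both fractions if soluble compounds or the whole product matter.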